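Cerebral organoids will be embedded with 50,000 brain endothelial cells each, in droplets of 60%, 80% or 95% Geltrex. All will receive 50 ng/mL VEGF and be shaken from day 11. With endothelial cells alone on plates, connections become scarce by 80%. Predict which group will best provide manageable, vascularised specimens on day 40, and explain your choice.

The plate ranking comes from one component kept at rest. Differences that need a partner or a stress are underestimated in such conditions, much as related lactococci can be inseparable by their slight self-digestion in plain buffer at 30 °C, yet distinguishable at 37 °C. Here shaking supplies the stress and the organoid supplies the partner. Extrapolating from the plate would overlook the fragility of 60% and wrongly predict no vessels at 80%.

The actual outcome rests on a fact about this system. The droplet holds the endothelial cells only temporarily, passing them to the organoid as it degrades, and they then form networks and grow inward. Sparse connections in gel alone therefore don't exclude a concentration. Expect more branching at 60%, but easily broken droplets, and wide, sparse, discontinuous vessels at 95%. The 80% group should give both networks and manageable droplets. Start there, with four volumes of Geltrex to one of cell suspension, and count intact droplets, since thresholds may shift between lots.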